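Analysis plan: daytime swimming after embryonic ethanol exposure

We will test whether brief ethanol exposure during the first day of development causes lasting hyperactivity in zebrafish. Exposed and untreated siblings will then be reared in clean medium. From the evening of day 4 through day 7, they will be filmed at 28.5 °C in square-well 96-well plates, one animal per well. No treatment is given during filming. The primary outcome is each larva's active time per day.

Plate handling. Both groups will be recorded under optical adhesive qPCR film. We will fill wells to approximately 650 µL, dry the rims, and secure the film around each well. Thresholds will be validated on sealed plates with lights on and off. Plates will then remain untouched, without food or added water.

Rationale. Replenishing open wells would impose daily cycles of salt concentration and dilution, and sensitivity to that handling could be mistaken for altered baseline activity. Oxygen restriction is an understandable concern, but sealing has caused no apparent harm at this stage. Reports of better-sustained behavior remain unquantified, and the role of salinity is unproven.

Exclusions. Wells with bubbles, which can distort movement detection, will be logged after sealing. We will inspect larvae and recheck for bubbles and leaks at completion, removing all flagged wells before groups are compared. A pilot plate will determine the surplus to load.

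Comparison. Daytime activity will be compared between groups for each day. If untreated larvae lose their strong daytime peak, we will examine health, temperature and seal integrity, then run siblings in sealed and replenished plates.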